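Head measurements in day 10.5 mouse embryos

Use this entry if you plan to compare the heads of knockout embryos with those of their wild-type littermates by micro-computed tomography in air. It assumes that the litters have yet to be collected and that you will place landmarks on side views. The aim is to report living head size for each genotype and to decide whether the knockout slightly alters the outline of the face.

1. Photograph six to ten embryos before they touch fixative. Include both genotypes, keep them submerged beside a scale, and track them individually. Fixation results differ between labs, so you need your own reference. Scans alone, however precise, cannot expose a bias common to every specimen.

2. Fix all embryos in 4% formaldehyde plus 5% glutaraldehyde in phosphate-buffered saline, overnight at 4°C. Formaldehyde followed by Bouin's can shrink these heads by around a quarter in linear size and change their shape. With a 1% glutaraldehyde mixture, they can retain their size yet be misshapen after scanning in air. The 5% mixture distorts less than either, at a cost of slightly under a tenth of linear size. A little distortion can remain.

3. Soak for 1 hour at room temperature in iothalamate meglumine (Cysto Conray II), and then scan. This preparation gives surfaces comparable to those from the other protocols. Treat both genotypes identically, so that a processing difference is not mistaken for a phenotype.

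4. Repeat the submerged photographs after each fixation step and after scanning. The series shows when any change appears.

5. Reposition a few embryos and photograph them again. This shows how much apparent change comes from measurement error.

6. Compare each head with its own fresh image, once for size and once for shape. An unchanged size does not establish an unchanged outline.

7. Calculate the fraction retained as processed centroid size divided by fresh centroid size. If it is consistent, start by trying measured size divided by that fraction as your estimate of living size. Calibrate the genotypes separately if their fractions differ. Do not take a cube root, because centroid size is a linear measure.

8. Set the distortion against the facial difference you are studying, because rescaling leaves shape errors in place. If the two are close, try handling the embryos more gently and supporting them in the mount, and remeasure before claiming a phenotype.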